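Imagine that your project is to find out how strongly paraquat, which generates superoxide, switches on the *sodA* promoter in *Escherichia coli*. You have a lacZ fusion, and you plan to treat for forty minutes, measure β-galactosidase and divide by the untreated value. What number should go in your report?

Hold off on that ratio. In *Mycobacterium smegmatis* given cumene hydroperoxide, activity from an *ahpC*-lacZ reporter understates the mRNA response. We can't assume that carries over to *E. coli*, but if it does, your number will be too small.

So first incubate extract from untreated reporter cells with paraquat or solvent for forty minutes. If activity holds, compare enzyme and lacZ mRNA fold changes in at least three independent cultures, since extracts cannot show trouble making enzyme. Report the enzyme ratio only if it survives and agrees closely. Otherwise, report mRNA.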